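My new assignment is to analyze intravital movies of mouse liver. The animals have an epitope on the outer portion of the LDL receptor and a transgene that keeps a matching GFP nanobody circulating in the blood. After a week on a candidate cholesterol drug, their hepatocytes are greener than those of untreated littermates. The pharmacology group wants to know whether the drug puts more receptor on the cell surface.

First I must split the green signal in untreated hepatocytes into membrane and internal pools. I will sum fluorescence along the cell border and in puncta, using a membrane marker and Rab7 to check those assignments.

This matters because circulating nanobody rides in with receptor all day, and its fluorescence may survive long enough to accumulate. Brightness then reflects a history of surface visits. At steady state, the total is surface signal multiplied by (1 + kT), where k is the uptake rate constant and T is how long internalized label stays visible. My internal-to-surface ratio estimates kT.

If that ratio is well above one, greener cells could reflect faster uptake or slower degradation. A drug that trapped receptor on the surface could actually darken them. If the ratio is small, brightness is a more reasonable guide.

I have no direct evidence about which case holds in liver, so I will repeat the split in treated mice, check receptor expression and plasma nanobody, and request cold surface labeling before answering.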